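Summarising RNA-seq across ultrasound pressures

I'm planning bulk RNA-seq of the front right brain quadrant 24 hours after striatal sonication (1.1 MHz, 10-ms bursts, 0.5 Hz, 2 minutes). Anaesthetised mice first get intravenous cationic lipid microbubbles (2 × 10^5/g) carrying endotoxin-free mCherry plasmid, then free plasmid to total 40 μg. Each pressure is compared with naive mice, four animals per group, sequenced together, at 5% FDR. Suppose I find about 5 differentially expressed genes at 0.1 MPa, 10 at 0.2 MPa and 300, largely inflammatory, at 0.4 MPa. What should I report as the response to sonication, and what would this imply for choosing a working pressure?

Naive mice receive no anaesthetic, bubbles or plasmid, so could the cationic bubbles themselves be causing the inflammation? If so, it should appear at every pressure, because all treated mice get the same injection. Yet the whole procedure at 0.1 MPa changes only about five genes, leaving very little for the injection alone to explain at 24 hours. Pressure is what differs between that group and the one with 300 genes. The jump also makes physical sense, since stronger bubble oscillation at 0.4 MPa can stress vessel walls and open the blood-brain barrier.

Report that sonication with microbubbles produces minimal detectable change in the sampled quadrant at 0.1 and 0.2 MPa (about 5 and 10 genes versus naive), and a clear, largely inflammatory response at 0.4 MPa (about 300), specifying 24 hours, four mice per group and 5% FDR. Work at 0.1 to 0.2 MPa, choosing within that range by which gives the mCherry delivery you need.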